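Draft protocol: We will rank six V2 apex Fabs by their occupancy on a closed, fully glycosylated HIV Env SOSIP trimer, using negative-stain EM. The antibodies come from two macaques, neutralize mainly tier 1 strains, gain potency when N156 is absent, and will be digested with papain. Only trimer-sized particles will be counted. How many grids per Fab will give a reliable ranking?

Comments: The replicate number depends on what the count measures, and this count requires each probe to reach one site in a packed assembly. When adjoining subunits cover a site, it seems scarce in every replicate. Western blots have this trouble when a complex survives the detergent: an attached phosphate can go undetected until the subunits are separated.

Your antibodies' improvement without N156 suggests that neighboring protomers cover their epitopes. They probably need an occluded-open trimer, whose protomers rotate outward but stay together. Good binders could all score zero, and any Fab on lone protomers could be mistaken for trimer destruction. Removing the apex-stabilizing N156 glycan can make intact complexes visible, so settle the antigen before the grid count.

1. Make an N156Q trimer, keeping N160 and the stabilizing substitutions.
2. Test PGT145 binding before purifying on that antibody, since some N156 mutants bind poorly and form more non-native particles.
3. Confirm intact trimers by EM without Fab.
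4. Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C, running the parent alongside.
5. If bound trimers appear, set replication from their variation between grids. Otherwise, try another Env strain.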